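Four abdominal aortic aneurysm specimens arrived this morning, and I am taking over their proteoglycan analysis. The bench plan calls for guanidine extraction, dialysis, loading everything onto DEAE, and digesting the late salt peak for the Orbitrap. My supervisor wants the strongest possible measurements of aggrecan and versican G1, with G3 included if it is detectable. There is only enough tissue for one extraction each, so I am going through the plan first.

Above all, I must reserve extract before the column and measure G1 there. Much of this tissue's G1 has been clipped away from the sugar chains that hold proteoglycans on DEAE. With only about threefold enrichment overall, I expect the late peak to give poorer G1 signals than its input. G3 may well improve, though that is less certain. I will process both samples alike, inject equal peptide amounts and compare each domain on its own, because a single protein value could bury a G1 decline under a G3 gain.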